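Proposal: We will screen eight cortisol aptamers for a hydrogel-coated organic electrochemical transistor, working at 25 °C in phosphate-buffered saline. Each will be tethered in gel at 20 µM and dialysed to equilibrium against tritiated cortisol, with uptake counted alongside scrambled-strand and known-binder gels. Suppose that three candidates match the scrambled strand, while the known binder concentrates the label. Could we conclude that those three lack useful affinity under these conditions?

Review: Negatives from a single condition invite caution, because an assay that needs a second event after binding will overlook anything that binds and does no more. The transistor is such an assay. Cortisol is uncharged, so the signal probably depends on the DNA layer changing shape, and at some temperatures a real binder gives no electrical response.

These negatives, however, would come from counting the cortisol itself. A bound molecule adds to the radioactivity in the gel whether or not the aptamer moves, and 20 µM of sites with useful affinity would hold a clear excess over the scrambled control. The conclusion would be sound. Run the screen as written, and report that the three show no useful binding in this gel and buffer at 25 °C.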